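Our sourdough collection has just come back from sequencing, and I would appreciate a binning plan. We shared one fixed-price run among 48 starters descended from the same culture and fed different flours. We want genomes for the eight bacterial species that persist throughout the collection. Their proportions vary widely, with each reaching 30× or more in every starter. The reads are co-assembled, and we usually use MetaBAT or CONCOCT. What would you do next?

Use your usual binner on all 48 starters. Sharing a run among many samples becomes a concern when it pushes individual coverages toward zero. Random read sampling then overwhelms the profiles, and pseudocounts distort their logarithms. Your eight species never fall below 30×, so their coverage is well measured everywhere, and neither fewer samples nor a count-based model is called for.

1. Map each starter's reads back to the co-assembly.
2. Build the depth table with one column for each starter. The changes in abundance among flours will help tell the species apart.
3. Run MetaBAT or CONCOCT with its normal contig length cutoff.
4. Estimate each bin's completeness and contamination from single-copy genes.
5. Compare the bins with reference genomes, which are plentiful for sourdough bacteria.

Reports on which binner does best are mixed, so let those last two checks tell you how well yours has worked. Inspect any bin with duplicated markers or conflicting taxonomy, since close relatives can be hard to separate even with ample coverage.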